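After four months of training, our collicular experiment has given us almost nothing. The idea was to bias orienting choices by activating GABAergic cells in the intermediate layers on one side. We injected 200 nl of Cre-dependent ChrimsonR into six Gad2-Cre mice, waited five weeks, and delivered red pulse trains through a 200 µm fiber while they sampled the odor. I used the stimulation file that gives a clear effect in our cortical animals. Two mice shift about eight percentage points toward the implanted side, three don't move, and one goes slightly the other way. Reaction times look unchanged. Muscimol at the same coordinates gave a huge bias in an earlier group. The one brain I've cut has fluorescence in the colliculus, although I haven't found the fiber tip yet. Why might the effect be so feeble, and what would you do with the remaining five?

My best bet is that you're suppressing too little of the relevant colliculus. Muscimol spreads widely and silences nearly everything for the whole trial, so it validates your coordinates but sets an unfair benchmark. I'd consider these causes, in order:

- The fiber and expression may overlap poorly, which would explain the variation between mice. A shallow tip mainly drives the superficial visual layers, which are rich in GABAergic cells. You want it about 200 µm above labeled intermediate layers.
- The cortical protocol may be too slow or weak, or end too early, letting the colliculus recover before the mouse commits to a turn. Check the file's pulse rate: 10 Hz can silence motor cortex, but the colliculus may need about 20 Hz to stay quiet between pulses. If you're already at or above that, rate is a less likely cause.
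- Gad2 activation may have mixed effects. Many collicular GABAergic cells project to the opposite colliculus or other targets, or inhibit each other, so driving them can even favor contralateral choices. More light won't fix that.

Keep the five alive for now. Finish sectioning the first brain, using DAPI and autofluorescence to find the track, and compare the tip with the expression and that mouse's behavior. Also reanalyze by odor difficulty if you have mixtures, because a real bias can vanish on easy trials.

Then measure output through a spare implant and spend a week or two testing about 2, 5, and 10 mW. Start with 2 ms pulses at 20 Hz, moving to 10 ms and 40 Hz if needed, though faster trains may leave inhibition after the light ends. Stimulate from odor onset until the mouse enters a side port, on 25% of trials, with a masking light and plenty of hard trials. Try a few trains in an open arena too, since reliable turning is quick evidence that you're reaching the circuit.

A growing ipsilateral bias means dose or timing was limiting, while a growing contralateral bias implicates the cell population. If a mouse stays flat, record with an optrode if possible, raising the rate if firing returns between pulses, then perfuse with the implant in place and postfix overnight to preserve the track.

If placement is good and effects remain weak, inhibit collicular neurons directly with stGtACR2 next time, piloting in untrained mice first.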